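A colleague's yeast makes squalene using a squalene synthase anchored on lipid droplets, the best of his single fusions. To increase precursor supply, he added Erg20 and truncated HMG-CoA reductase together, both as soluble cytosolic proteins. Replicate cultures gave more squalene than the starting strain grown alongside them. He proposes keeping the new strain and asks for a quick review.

His decision is sound. Adding enzymes calls for extra care when several are anchored on droplets, where they appear to compete for surface and may yield less than the best one anchored alone. That penalty varies between labs and has to be checked against the single fusion whenever a second anchor is introduced. Here both additions are soluble, so the synthase remains the only engineered protein on the droplet. The ordinary comparison with the starting strain answers his question, and he should keep the improved strain and carry on.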